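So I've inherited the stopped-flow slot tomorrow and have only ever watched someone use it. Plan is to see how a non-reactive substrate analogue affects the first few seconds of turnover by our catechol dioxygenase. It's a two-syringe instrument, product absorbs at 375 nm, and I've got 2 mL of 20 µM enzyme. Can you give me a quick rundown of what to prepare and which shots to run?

The key comparison is analogue arriving with the substrate versus analogue premixed with the enzyme. Put enzyme in one syringe and catechol in the other, remembering that equal mixing halves every concentration.

Prepare 100 mL of your usual assay buffer, air-saturated at the run temperature, since oxygen is a substrate. Make fresh 10 mM catechol in water and keep it dark on ice. Bring concentrated analogue, and match any solvent across solutions. Start with syringe concentrations of 0.1 µM enzyme and catechol at about four times Km, or 50 µM if that is unknown. Allow about 1 mL per syringe per condition, including priming. You have plenty of enzyme, so dilute it freshly for each set, as these enzymes can lose activity in air.

Have someone show you the valves and stop syringe while the lamp warms for 30 minutes. Set 375 nm and 25 °C, flush with buffer, clear all bubbles and zero. Collect about 1,000 points over 10 seconds, plus a 60-second trace per condition. After each reload, discard three or four shots and keep five.

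Shoot buffer against catechol, and enzyme against analogue, as blanks. Next run enzyme against catechol, adjusting the enzyme until the first few seconds are nearly linear (10 µM product gives roughly 0.35 absorbance over 1 cm). Then add analogue to the catechol syringe at about 0.3, 1, 3 and 10 times its IC50, or 10, 100 and 1,000 µM final if unknown. Repeat at the same final concentrations with analogue preincubated in the enzyme for five minutes, alongside enzyme aged without it. Finally, wash thoroughly and repeat the uninhibited control.

Matching inhibited traces in both orders mean rapid equilibration. A rate that slows more than the control when analogue arrives with substrate suggests slow binding, while a lag after premixing suggests slow release. If the transition is too fast to resolve, try 5 to 10 °C.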